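Whatever a model leaves out is charged to the terms it keeps.

Ecologists fitting microbial proportions treat the total population as constant. When that total swings widely, the fitted growth rates can become meaningless, possibly because they soak up the ignored variation, although forecasts of composition stay good.

Brain imagers relate prefrontal activity to the value of a chosen option. Confidence rises with value and also tracks that activity, so a regression without confidence can credit value with too much. In both fields, a serviceable fit hides a distorted coefficient.

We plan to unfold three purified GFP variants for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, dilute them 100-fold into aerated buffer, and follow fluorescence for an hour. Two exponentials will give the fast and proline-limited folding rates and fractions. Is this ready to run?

The number of phases is decided beforehand, so any further process will be credited to its nearest neighbour, as confidence is to value. Here the proline-limited rate should come out too low. Even unreduced GFP can regain 10–20% of its signal at about 0.02 min⁻¹, probably as immature protein refolds and completes its chromophore. Amend the plan:

1. Record for over three hours, initially every 25 seconds or faster.
2. Fit a third exponential with a free rate, dropping it if unsupported.
3. Denature each variant again with 5 mM dithionite, dilute without it, and fit reoxidation to one exponential.
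4. If that rate matches the third, assign the phase to maturation and calculate folding fractions from the first two amplitudes only.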